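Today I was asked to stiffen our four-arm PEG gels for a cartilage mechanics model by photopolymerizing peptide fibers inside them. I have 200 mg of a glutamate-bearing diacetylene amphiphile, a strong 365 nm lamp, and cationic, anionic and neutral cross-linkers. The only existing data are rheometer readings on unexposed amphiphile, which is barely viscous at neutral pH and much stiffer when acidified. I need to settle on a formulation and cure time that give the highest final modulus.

Most people would first acidify until the peptide gels, reasoning that aligned monomers react better. But stronger assembly can give less polymer, apparently because the reaction needs one particular packing arrangement. Those rheometer readings therefore can't pick my formulation. Reactivity matters enormously here, since a good polymerizer can stiffen a gel by tens of times and a mediocre one by just a few.

My order of work will be as follows.

1. I'll dissolve the powder at pH 7 in plain water, leaving out salt. I expect to pipette it easily, and I won't try to gel it.

2. I'll bracket that with pH 5 and 9. If I can get variants with more and fewer glutamates, I'll include both.

3. I'll expose 5 mM aliquots, scanning them between 30 seconds and 60 minutes. The area under each spectrum from 400 to 700 nm decides where I refine the pH, while a high 640 to 530 nm absorbance ratio signals ordered blue polymer. Both are only relative measures.

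4. I'll adjust every stock to the winning pH, combine to give 50 mM amphiphile in 10% PEG, and add linker last. The cationic linker is my first choice for these negative fibers. It may slow polymerization slightly, but should give a severalfold stiffer gel.

5. After the matrix sets, I'll cover it with mineral oil and irradiate. Around 45 minutes may do, but the modulus plateau of my slowest sample sets the exposure.

6. I'll measure storage modulus at 1 Hz and 0.1% strain before and after curing, including a control that cannot polymerize. I'll remeasure after a day in buffered saline, prepared to lose well over half the stiffness.

The case for pH 7 is too narrow to assume it holds for our molecule. I'll trust the screen, and redo it if we switch peptide, salts or lamp.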